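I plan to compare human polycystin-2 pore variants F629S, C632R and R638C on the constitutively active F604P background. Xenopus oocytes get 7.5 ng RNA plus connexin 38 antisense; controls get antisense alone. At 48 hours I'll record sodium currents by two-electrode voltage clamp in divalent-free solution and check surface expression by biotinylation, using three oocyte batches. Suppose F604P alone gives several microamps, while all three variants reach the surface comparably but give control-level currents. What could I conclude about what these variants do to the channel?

I'll trace what has to happen before sodium registers as current. The RNA must be translated and the protein delivered to the membrane. Comparable biotinylation, assuming intracellular proteins stay unlabelled, rules out major losses there, although it doesn't prove that the pore folded correctly.

Next the channel must open, and here I depend entirely on F604P. That substitution in S5 favours opening of the lower gate through a conformational change. These variants lie in or beside the pore helix, which packs against S5 and S6. They could therefore prevent F604P from holding the channel open while leaving a pore capable of conducting. Given that proximity, I consider this a serious alternative, and it could account for the entire loss.

Then sodium must cross the filter, which could be collapsed or poorly permeable. Divalent-free solution removes external divalent block, and antisense suppresses connexin currents. At the amplifier, a small residual current could hide in the remaining background, but a fall from several microamps is clearly real. A shut gate and a nonconducting filter nevertheless give me the same number.

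I'd conclude that all three variants eliminate detectable F604P-driven sodium current without preventing surface delivery. I couldn't conclude that they destroy permeation, share a mechanism or silence the native channel, including its complex with polycystin-1. I'd repeat them on a background that opens the lower gate directly, such as L677A/N681A. Restored current would reveal a pore that still conducts, while continued silence would favour a defect in the pore itself.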